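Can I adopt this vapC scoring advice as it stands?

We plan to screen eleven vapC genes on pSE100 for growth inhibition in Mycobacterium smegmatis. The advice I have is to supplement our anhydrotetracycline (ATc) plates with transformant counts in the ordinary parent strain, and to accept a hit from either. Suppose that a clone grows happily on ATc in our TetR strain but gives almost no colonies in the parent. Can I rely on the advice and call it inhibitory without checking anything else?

You can rely on the approach for this plasmid and host, but a nearly empty plate needs a DNA quality control before it counts.

The disagreement you describe does occur. ATc fails to expose Rv3320c in M. smegmatis, while cells without TetR give roughly a thousandth of the usual transformants, or fewer. Whether lingering repression explains that is unsettled, and your scoring does not depend on the answer.

Begin by transforming all eleven constructs into the parent lacking TetR, next to a matching amount of empty pSE100. Convert the counts to colonies per microgram, then divide each by the vector value. Inhibitors should be down by three orders of magnitude or more. Don't score a drop of one order as a hit, because other constructs can lose that much.

Next, use the very same tubes of DNA to transform the TetR strain, plating without ATc. This is the check you must keep. A bad preparation can empty a plate too, so if it also performs poorly here, remake it and repeat.

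Take those repressed transformants into the induction test, spotting a tenfold dilution series across 0 to 50 ng/mL ATc. If you use liquid cultures, take viable counts in the first few hours, as they can bounce back by the next day.

Describe clones that pass both tests as negative at the expression achieved. They could still be toxic when expressed another way. For any that are central to your project, sequence the promoter and insert recovered from transformants, and blot tagged protein beside a known inhibitor to see whether it accumulates.

As for your hypothetical clone, if its DNA transforms the TetR strain well and its relative yield in the parent is 0.001 or lower, report it as inhibitory by transformation without TetR.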